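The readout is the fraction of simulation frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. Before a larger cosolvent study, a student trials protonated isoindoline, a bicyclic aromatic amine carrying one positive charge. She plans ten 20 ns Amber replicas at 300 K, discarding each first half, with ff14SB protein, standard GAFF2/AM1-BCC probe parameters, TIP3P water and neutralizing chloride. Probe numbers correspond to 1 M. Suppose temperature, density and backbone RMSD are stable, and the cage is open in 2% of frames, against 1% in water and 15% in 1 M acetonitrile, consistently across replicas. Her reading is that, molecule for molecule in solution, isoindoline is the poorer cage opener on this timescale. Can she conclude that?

Her reading requires that the volume measure reports opening, that the difference is adequately sampled, and that the protein sees comparable concentrations of dissolved probe.

Ten retained 10 ns segments won't establish equilibrium for a slow cage, but she says "on this timescale," and 2% against 15% is consistent across replicas. The volume measure would mislead if a bound probe counted as filling the pocket, though a calculation on protein atoms avoids that, and acetonitrile shows that opening is detectable with cosolvent present.

Concentration is less secure. The 1 M figure describes how many molecules went into the box, while "molecule for molecule in solution" assumes they stay dispersed. Acetonitrile is miscible with water. For isoindoline, the reassurance is presumably that positive charges repel. But neutralization adds about 1 M chloride, giving a screening length of roughly 0.3 nm, smaller than the molecule. Aromatic faces can then pack together while chloride bridges the ammonium groups. Standard GAFF2/AM1-BCC parameters don't guarantee the right solubility for this salt in TIP3P, so clustering is a real risk.

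Would it happen fast enough to matter? At 1 M, neighbors are about 1.2 nm apart and meet within a nanosecond or so. Clusters could be established during the discarded half, leaving the analyzed frames with far less free probe than intended.

None of her checks would catch this. Temperature, overall density and backbone RMSD can all be stable with an aggregate sitting in the solvent, and every replica could aggregate alike. A nearly water-like 2% is what I'd expect from either a poor opener or a good one that is mostly sequestered, and those have different implications for the larger study.

She can't conclude it yet. She should run a probe cluster analysis on the trial trajectories, including chloride-bridged contacts, to obtain the free concentration over time. If isoindoline stays mostly dispersed near 1 M, her reading stands for this model. If it clusters substantially, the trial hasn't ranked the two molecule for molecule.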